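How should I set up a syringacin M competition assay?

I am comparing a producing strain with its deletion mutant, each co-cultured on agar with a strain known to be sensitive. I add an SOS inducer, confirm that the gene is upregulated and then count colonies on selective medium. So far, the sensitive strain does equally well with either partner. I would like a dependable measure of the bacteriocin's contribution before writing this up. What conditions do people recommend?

Your cells may be making plenty of bacteriocin and keeping it. No dedicated lysis gene is known for syringacin M, so upregulation need not expose the competitor to anything. What gets the protein out is drying, probably because it kills most of the producers. The survivors then need time to grow before a difference shows.

Establish both mixtures on filter discs for 16 hours at 28°C, on King's B with a 0.5% agar overlay containing 1 mM CaCl₂. Take the discs off the agar and give them 4 hours at room temperature in a sealed box above saturated MgCl₂. Put them on new overlay plates at 28°C until hour 48. Don't rinse them, as you could wash away the freed protein.

Score log10(sensitive CFU with mutant / sensitive CFU with producer). Undried controls should sit near zero and dried discs above it. Keep the mutant in both treatments, since desiccation kills sensitive cells too.

This has only been established for one pair of strains, and other induction regimens might work. If you still see nothing, check release directly by immunoblotting for tagged bacteriocin in cell-free washes from dried and undried discs.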